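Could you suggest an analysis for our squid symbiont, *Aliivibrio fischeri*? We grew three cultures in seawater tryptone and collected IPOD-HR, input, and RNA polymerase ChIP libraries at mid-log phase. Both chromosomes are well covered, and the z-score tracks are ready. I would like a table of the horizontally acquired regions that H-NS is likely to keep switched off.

Call domains of both signs, because silencer-bound DNA can be depleted from the interphase. In the related *Vibrio cholerae*, AT-rich H-NS regions often score negative, whereas positive domains are GC-richer and favor metabolic genes.

Run your caller, multiply the scores by −1, recompute its thresholds, and run it again. Keep reproducible, well-mapped, quiet domains, requiring negative ones to show depletion against input before polymerase subtraction, which can manufacture troughs. Compare the classes separately for AT content and mobile elements. Negative domains are your leading candidates, pending binding or deletion evidence.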